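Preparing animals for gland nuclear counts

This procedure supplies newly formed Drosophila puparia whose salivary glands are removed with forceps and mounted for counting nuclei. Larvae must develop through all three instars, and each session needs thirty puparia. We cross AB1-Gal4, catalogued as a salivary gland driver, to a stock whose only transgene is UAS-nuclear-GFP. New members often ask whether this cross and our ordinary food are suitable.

Use the cross as written. AB1-Gal4 causes trouble when it drives the cell-death gene hid: no larvae survive, probably because vital tissues express it too. Genetic ablation therefore calls for GawB-derived hsp70-Gal4, unshocked and below 30°C, with moist yeast paste. Here the driver supplies only a harmless label, so expression elsewhere should not cost any animals.

1. Cross AB1-Gal4 to the reporter stock in several vials. Spreading the parents out prevents crowding and gives a steady supply of offspring.
2. Rear at 25°C on standard medium. These larvae keep their glands while feeding and need no softened diet.
3. Inspect a few wandering larvae under fluorescence. Bright gland nuclei confirm that both transgenes were inherited.
4. Collect white prepupae, taking a few spares. This brief stage gives closely matched ages, and the spares cover torn glands.
5. Identify the glands by their paired shape and common duct as you dissect. Other tissues may also glow, so fluorescence alone is insufficient.
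6. Mount the glands and count through their full depth, because nuclei lie in several focal planes.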